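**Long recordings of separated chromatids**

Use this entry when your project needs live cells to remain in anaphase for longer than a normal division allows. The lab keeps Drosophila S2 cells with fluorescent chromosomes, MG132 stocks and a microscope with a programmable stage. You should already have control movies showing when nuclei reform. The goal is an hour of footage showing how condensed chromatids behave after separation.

1. **Mark plenty of untreated metaphase cells, without favouring imminent divisions.** Only some will separate at a useful time.
2. **Collect a baseline round.** Five-minute rounds leave room for many positions.
3. **Add MG132 to 20 µM straight away, log the time and leave it in.** Waiting for onset works in human U2OS and RPE1 cells, but S2 cells would exit before the drug acted.
4. **Track every position for an hour or more.** Early normal exits are expected during the lag.
5. **Select cells entering anaphase roughly 30–60 minutes after addition.** These have destroyed enough securin to separate but should retain cyclin B. Cells still waiting will probably remain in metaphase.
6. **Continue until at least two hours after dosing.** This gives late entrants their hour.
7. **Compare complete movies with controls.** Chromatids should stay condensed without nuclei reforming, but this anaphase-like state can later resemble metaphase.
8. **Plot fate against time from dosing to onset on your first run.** The window has limited support and may shift with dose, temperature or cell type.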